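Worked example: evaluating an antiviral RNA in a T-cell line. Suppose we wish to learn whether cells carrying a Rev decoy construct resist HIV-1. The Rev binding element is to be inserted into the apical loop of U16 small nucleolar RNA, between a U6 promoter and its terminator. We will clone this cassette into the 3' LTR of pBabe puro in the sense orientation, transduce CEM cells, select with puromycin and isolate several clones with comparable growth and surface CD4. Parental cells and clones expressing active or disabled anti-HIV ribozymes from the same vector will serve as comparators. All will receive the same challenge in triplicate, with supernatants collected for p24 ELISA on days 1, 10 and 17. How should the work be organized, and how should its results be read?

The U6 promoter drives polymerase III to make a short RNA whose U16 scaffold carries the decoy to the nucleolus, where it can bind Rev and limit export of incompletely spliced HIV RNA. Reverse transcription copies the cassette into both LTRs. The vector's polymerase II promoters will also transcribe through it, but those long RNAs would undermine the test only if they displaced the short one. U6 initiates independently and generally works in this position, and extra decoy sequence would not invalidate a test of whether the construct protects cells.

Confirm expression in each clone, challenge equal cell numbers, passage all cultures alike and record viable counts with each p24 sample. Treat independent clones as the biological replicates.

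Day 1 gives the baseline, largely residual inoculum. By days 10 and 17, p24 should rise steeply in parental and disabled-ribozyme cultures, while the active ribozyme provides a benchmark for protection. Persistently low p24 in several healthy decoy clones means that the construct confers resistance at this challenge dose, and a delayed rise means partial protection.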